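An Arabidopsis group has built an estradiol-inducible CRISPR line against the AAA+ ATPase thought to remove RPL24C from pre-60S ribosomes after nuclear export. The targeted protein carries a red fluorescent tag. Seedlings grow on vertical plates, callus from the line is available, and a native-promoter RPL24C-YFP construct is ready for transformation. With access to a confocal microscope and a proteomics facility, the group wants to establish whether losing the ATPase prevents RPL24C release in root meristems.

Choose a reporter that is almost absent from the normal cytosol and whose release depends on RPL24C removal. The first choice is N-terminally tagged YFP-NOG1-1, which is normally nucleolar. BUD20-YFP is an alternative with only qualitative support.

The RPL24C-YFP construct would be misleading. Although its yeast and human equivalents accumulate in the cytosol when release fails, the Arabidopsis fusion is already strongly cytosolic and becomes dimmer there. Fluorescence adds free and particle-bound molecules together, so retention can increase while the sum decreases. Why the sum decreases is unknown.

With the reporter introduced into the knockout line, work as follows.

1. Examine uninduced roots. Reject any reporter whose cytosolic brightness approaches that of the nucleolus.
2. Verify shuttling by treating seedlings with leptomycin B at 10 µg/mL, which should retain the reporter in the nucleus.
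3. Induce the knockout and, about three days later, image induced and mock-treated meristems with identical settings. Identify knockout cells by their loss of red fluorescence.
4. Subtract background from mean cytosolic YFP intensity. An increase over controls is the sign of a block.
5. If desired, also calculate (cytosol − background)/(nucleus − background). Do not rely on this ratio alone, because it also rises when only the nucleus fades.
6. Harvest induced and control callus six days after induction, isolate cytosolic 60S fractions on sucrose gradients, and analyze them by mass spectrometry. After normalization to total signal, RPL24C, NOG1-1 and BUD20 should all be enriched in the knockout. This check is needed because other maturation defects could also displace a downstream reporter.

The imaging evidence is sparse and establishes only a direction of change, so derive a threshold from the variation among your own control roots. The order of release is inferred from yeast, where Nog1 and Bud20 depart only after Rlp24. Conclude that release is blocked when the cytosolic gain and the particle composition agree.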